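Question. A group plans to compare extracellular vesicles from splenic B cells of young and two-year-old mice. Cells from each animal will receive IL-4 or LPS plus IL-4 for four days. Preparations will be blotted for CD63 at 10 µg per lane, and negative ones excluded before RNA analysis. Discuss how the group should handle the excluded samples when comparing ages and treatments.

Model answer. The exclusion rule assumes that every valid sample displays the same identifying feature. When a target takes several forms and the criterion admits only some, real positives are thrown out, most heavily wherever the other forms predominate. In scabies diagnosis, a checklist of whole mites, eggs and fecal pellets can similarly dismiss slides that contain only broken mites or shells.

Here CD63 is the checklist. If its detectability varies with treatment or age, exclusions will not be random. One group will seem to lack vesicles, and its surviving samples may be unrepresentative. Treating the gaps as ordinary missing data would preserve that bias.

Suspicion falls on the IL-4 arm. In seven-day mouse splenic cultures, IL-4 alone yields reliable vesicle CD9 but unreliable CD81 and CD63. LPS brings strong CD81, and both stimuli together bring strong CD63. The cause is unknown, and the pattern is not established for old mice or day four.

Before excluding anything, the group should pilot all three tetraspanins in every age and treatment, at 10 µg per non-reducing lane against processed cell-free medium. It should then fix its rule on a marker detectable throughout, with CD9 the leading candidate.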